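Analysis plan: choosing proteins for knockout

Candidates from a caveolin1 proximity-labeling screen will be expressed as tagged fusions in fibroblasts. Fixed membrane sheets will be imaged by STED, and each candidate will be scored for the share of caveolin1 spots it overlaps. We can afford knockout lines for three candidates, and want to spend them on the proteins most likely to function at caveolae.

Candidates with partial overlap will not be ranked by raw percentage. In fibroblast sheets, that ranking would nearly tie tagged EHBP1, a real caveolar protein, with an overexpressed dynamin2 mutant found mostly at clathrin sites. Each reaches roughly a fifth of caveolae.

Every sample will also receive anti-clathrin heavy chain (Thermo Fisher MA1-065, 1:2000), to expose candidates that occupy clathrin sites. For each candidate, we will score several hundred individual caveolae from several cells, initially requiring 150 nm of clearance from the nearest clathrin edge. Caveola-free patches of matching size and clearance will supply that candidate's own chance rate.

The primary measure will be caveolar overlap minus patch overlap. Candidates clearly above zero will advance. The others will be listed as having no detectable association away from clathrin, with overlap beside clathrin undetermined.

Advancing proteins will be stained at endogenous levels and examined by STED aligned to platinum replica electron microscopy. Although this could lose transient binders, we will commission knockouts only for candidates it confirms, even if fewer than three qualify.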